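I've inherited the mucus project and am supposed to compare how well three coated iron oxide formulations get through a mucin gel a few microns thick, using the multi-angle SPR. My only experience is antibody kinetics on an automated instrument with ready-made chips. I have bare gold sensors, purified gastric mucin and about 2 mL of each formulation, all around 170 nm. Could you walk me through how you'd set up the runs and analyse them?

I'd compare arrival times at the gold. The main resonance senses only the bottom few hundred nanometres, so it reports particles that have crossed the gel. Record full angular scans and skip the antibody binding fits.

1. Check each formulation by DLS in your running buffer, since aggregation mimics poor penetration.
2. Clean the gold with UV ozone and scan in buffer.
3. As a starting point, hydrate mucin overnight at 20 to 50 mg/mL, spin coat, and rehydrate in the cell. Purified mucin gels poorly at neutral pH, so use pH 2 to 4 if relevant. Check thickness after flow by confocal microscopy before spending samples.
4. Equilibrate at 37 °C and 10 to 20 µL/min until stable.
5. Inject about 0.1 mg/mL iron in matched buffer for an hour (longer if nothing arrives), then rinse for 30 minutes. Give the second channel buffer alone.
6. Run three fresh gels per formulation, plus each formulation on gold with only adsorbed mucin, which gives its unhindered response.
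7. Extract the dip's angle and minimum reflectivity without rescaling scans. Iron oxide absorbs and scatters, so arrival should make the dip shallower even if gel loosening lowers the angle.
8. For both signals, subtract the buffer channel, then compare lag time, initial slope and shift after rinsing, relative to that unhindered response. If they disagree, favour reflectivity, but check particle depth by confocal, since mucin restructuring could also raise it.

Changes near the total internal reflection edge with neither signal moving suggest particles held higher up or changes in the gel. An immediate angle rise suggests holes or buffer mismatch. If the gel keeps washing away, use mucin on Transwell inserts and assay the iron underneath.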